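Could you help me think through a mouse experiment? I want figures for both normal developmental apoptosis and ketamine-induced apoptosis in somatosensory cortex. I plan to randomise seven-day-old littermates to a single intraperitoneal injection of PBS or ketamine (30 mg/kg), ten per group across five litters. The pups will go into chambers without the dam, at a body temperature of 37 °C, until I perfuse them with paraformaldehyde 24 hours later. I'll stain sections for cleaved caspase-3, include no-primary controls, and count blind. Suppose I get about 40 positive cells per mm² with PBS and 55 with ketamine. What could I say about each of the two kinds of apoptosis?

It helps to follow a dying neuron from its trigger to your slide. In the PBS group, the trigger could be normal development, but it could also be a full day without milk or maternal care. Warmth prevents hypothermia, yet a seven-day-old pup normally feeds frequently and has small reserves. Over 24 hours it will become fasted and dehydrated, with raised corticosterone and reduced growth signalling, just when cortical neurons are especially prone to apoptosis. A few hours might add little, but a whole day could plausibly add as much as your entire between-group difference, or more. These cells stain exactly like developmentally dying ones, and none of your controls distinguishes them.

Next, the neuron is positive for cleaved caspase-3 for only a matter of hours before it fragments and is cleared. A single 30 mg/kg dose wears off quickly, and the resulting apoptosis should be most visible at roughly six hours. By 24 hours, much of that wave will have disappeared, whereas death caused by deprivation will still be building. Your count therefore favours the deprivation effect and misses much of the early drug effect.

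You could not report 40 cells per mm² as normal developmental apoptosis. It is the level in injected pups deprived for 24 hours, and is probably an overestimate. The extra 15 per mm², about 38%, would be a ketamine effect in deprived pups at that moment, if statistically supported. It would not measure total ketamine-induced death, and you cannot assume that deprivation subtracts out, because the two insults may interact. I would perfuse at about six hours and add undisturbed littermates, taken straight from the dam, for the developmental figure. If you need the 24-hour point, return both injected groups to the dam once the ketamine pups recover.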